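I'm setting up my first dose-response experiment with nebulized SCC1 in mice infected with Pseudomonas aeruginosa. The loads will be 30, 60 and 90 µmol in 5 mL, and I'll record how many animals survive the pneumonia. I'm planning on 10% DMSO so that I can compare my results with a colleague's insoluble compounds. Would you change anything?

I would use sterile water for all three loads. In 10% DMSO, more SCC1 buys less survival benefit, so you might reject a dose that works. In water, expect steady or increasing benefit. The solvent is the probable reason, although some of the difference may be variation between runs. Infect a water sham group alongside your treated mice, and express each result as treated survival minus sham survival. Your colleague needs a separate DMSO sham. Choose your dose from the water groups, and keep your colleague's compounds in their own ranking.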